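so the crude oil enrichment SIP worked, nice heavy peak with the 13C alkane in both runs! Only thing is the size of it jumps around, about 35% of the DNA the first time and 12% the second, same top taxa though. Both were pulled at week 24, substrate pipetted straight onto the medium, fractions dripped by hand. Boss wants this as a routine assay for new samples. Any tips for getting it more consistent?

My best bet is that week 24 caught the two runs at different stages. Lags in alkane enrichments vary by weeks, and pipetting the alkane onto the medium adds to that, because it forms droplets with a different surface area each time. Getting the same top taxa suggests the assay itself is sound.

The most useful change is to harvest by progress. Follow methane, or sulfate loss if these are sulfate reducers, subtract a control without added alkane, and harvest at a fixed point, such as half the theoretical total. Ideally, track 13CH4 or 13CO2, since any residual crude oil also feeds the culture and dilutes the label. If you have gas data from the two runs, check whether the 35% one was further along.

For dosing, dissolve the alkane in hexane, dispense it with a glass syringe onto a glass fibre filter or a fixed weight of sterile sand, and evaporate the solvent completely. Keep the inoculum amount, oil carryover and shaking constant too, because unlabelled DNA from a bigger inoculum lowers the heavy percentage.

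Hand dripping is the other likely contributor, as one fraction falling either side of your cutoff can move the number a lot. Displace the gradient with a syringe pump, load the same amount of DNA each time, and measure every fraction's density by refractometer. Define heavy by density against the unlabelled control, rather than by fraction number. To see how much this matters, spin leftover DNA from both runs together, in duplicate. If you still get 35% and 12%, the difference arose before the gradient, and if they converge, it was the fractionation.

For routine use, run triplicate bottles with unlabelled partners, and include a standard mix of labelled and unlabelled DNA in every spin. Methanogenic cultures can run weeks later on fully labelled long-chain alkanes, so unless the two curves coincide, harvest each partner when it reaches the target and allow the labelled bottles up to twice as long. I'd report which taxa are labelled and how far their density shifts, using qSIP if you need numbers, since the heavy percentage will vary between new samples even with perfect technique.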